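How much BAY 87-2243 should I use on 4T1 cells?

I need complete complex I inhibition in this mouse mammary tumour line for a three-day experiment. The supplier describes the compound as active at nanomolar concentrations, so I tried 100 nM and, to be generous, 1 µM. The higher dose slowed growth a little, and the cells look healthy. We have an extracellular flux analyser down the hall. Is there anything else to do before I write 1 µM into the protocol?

Best answer: Book the analyser, because a partly inhibited culture can also grow slowly. Borrowed nanomolar potencies can leave you a hundredfold short, and mouse cells may need around twenty times the BAY 87-2243 that suffices in human cells. The gap depends on the compound and seems much smaller for EVP 4593. Too few lines have been examined to blame species alone, so measure it in 4T1.

Run a dilution series reaching at least 20 µM. At 0.1% DMSO, that takes a 20 mM stock, so check that it dissolves. After baseline readings, inject the drug, oligomycin, a previously titrated amount of FCCP, and finally rotenone/antimycin A. Using that last reading as background, calculate:

Residual maximum = (treated FCCP rate − treated background) / (vehicle FCCP rate − vehicle background).

Your protocol should specify the smallest dose that leaves essentially nothing.

If someone objects that so much drug must be nonspecific, test it on NDUFS3-knockout 4T1 cells for 72 hours, with pyruvate and uridine. Growth matching vehicle-treated knockouts supports specificity. Reduced growth means the drug is hitting something else, since those cells have no working complex I.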